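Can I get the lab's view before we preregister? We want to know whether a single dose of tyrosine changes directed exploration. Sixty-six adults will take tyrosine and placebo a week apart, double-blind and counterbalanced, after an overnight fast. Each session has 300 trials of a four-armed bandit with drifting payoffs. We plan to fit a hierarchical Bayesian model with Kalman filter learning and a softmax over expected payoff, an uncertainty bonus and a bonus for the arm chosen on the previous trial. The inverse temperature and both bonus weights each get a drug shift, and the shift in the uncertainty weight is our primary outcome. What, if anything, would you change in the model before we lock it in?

The primary outcome is a shift in the uncertainty weight, so what matters is whether anything other than directed exploration can move that weight. Fasting affects hunger and patience, but it applies to both sessions. Practice is counterbalanced, and a week should be ample for washout. Tyrosine might change choice consistency, but the inverse temperature has its own shift to absorb that.

The Kalman filter needs a closer look. Besides learning payoffs, it keeps a record of choices, because an arm's uncertainty falls when it is sampled and rises while it is ignored, whatever rewards arrive. The uncertainty term is therefore largely a measure of how long ago each arm was chosen. Someone who habitually returns to recently used arms will look averse to uncertainty.

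The previous-choice bonus is supposed to absorb habit, but it remembers only one trial. Suppose a participant chooses one arm ten times, tries another, and then returns. The bonus now favours the newly tried arm, so any habitual pull toward the old favourite must be explained by payoff or a lower uncertainty weight. If tyrosine changes that longer persistence, the model could report a change in exploration. The crossover would not remove this, since it would be a real drug effect given the wrong label.

A longer choice memory will correlate with uncertainty and cost some precision. Still, the two follow different time courses, and 600 trials from each of 66 people offer a reasonable prospect of separating them.

I would replace the previous-choice bonus with an exponentially decaying trace of past choices, give its weight and decay rate drug shifts, and keep the uncertainty shift as primary. The current model survives as the case of immediate decay. Before registering, run one recovery simulation at this sample size, checking that habit changes and exploration changes are each attributed correctly. I am confident the ambiguity deserves fixing, though unsure whether tyrosine actually affects habit.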